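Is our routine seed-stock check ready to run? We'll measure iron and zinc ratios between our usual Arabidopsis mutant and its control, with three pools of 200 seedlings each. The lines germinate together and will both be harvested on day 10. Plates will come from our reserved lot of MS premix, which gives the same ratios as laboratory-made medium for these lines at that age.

Unequal seedling age is the obvious concern, but simultaneous germination and harvest dispose of it.

Relying on one commercial lot also made me pause, since repeats can agree beautifully while all reflecting some peculiarity of that product. In MS premix the peculiarity can be citrate, which the published formula doesn't include. It can depress seedling iron and bring out zinc differences between genotypes, so a new comparison calls for a baseline of individual salts, with citrate tested separately.

For that to mislead you, the premix would have to shift your ratios away from those on the standard formula. Yours agrees with laboratory-made medium, and the agreement covers this lot, these lines, both metals and your harvest day. That is just the condition under which a premix is acceptable. Pour the plates from your reserved lot and run the check as written.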